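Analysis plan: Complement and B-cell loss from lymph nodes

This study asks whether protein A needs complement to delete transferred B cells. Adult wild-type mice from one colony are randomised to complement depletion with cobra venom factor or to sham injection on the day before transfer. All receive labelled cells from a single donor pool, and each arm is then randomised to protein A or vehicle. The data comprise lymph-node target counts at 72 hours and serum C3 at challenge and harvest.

Design rationale. Because protein A works through host IgG, comparisons can mislead when one arm has lacked an immune gene for life and may have developed different antibodies. Such comparisons call for a shared IgG supplement. Here, both arms are drawn at random from the same normally developed animals, and complement is removed only a day before transfer. Their established antibody pools should differ only by chance. We will therefore compare the four groups directly, without supplementation.

Primary analysis. For every protein A recipient, depletion will equal 1 − (target recovery / mean vehicle recovery in the same arm). We will report mean depletion in the sham arm minus that in the complement-depleted arm. The 95% confidence interval will come from resampling animals within each group, including vehicle groups.

Quality control. Gating will be blinded, and serum C3 will be used to verify that complement remained low through harvest.

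Interpretation. Reduced deletion after complement removal will support a contribution from complement. A narrow interval around zero will be reported as showing that complement is not required under these conditions.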